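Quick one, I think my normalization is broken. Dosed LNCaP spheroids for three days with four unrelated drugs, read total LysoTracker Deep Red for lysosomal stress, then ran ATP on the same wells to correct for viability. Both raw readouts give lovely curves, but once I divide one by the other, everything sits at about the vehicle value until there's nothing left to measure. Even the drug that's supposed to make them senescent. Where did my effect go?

You probably divided it out. In spheroids, LysoTracker Deep Red marks the living outer layers, so its total tracks live cell mass, as ATP does, and their ratio stays flat. Even a senescence-inducing drug can give a falling curve at three days, because arrested spheroids are smaller than controls and only slightly brighter. Report each readout separately against vehicle.

Senescent cells can also enlarge and gain both lysosomes and ATP, hiding a real change. To look for one:

- Check any existing images for lysosomal area or intensity per live nucleus in the outer layers. Otherwise, dissociate and measure LysoTracker per live cell by flow cytometry.
- Use sublethal doses, and include 100 nM bafilomycin A1 for an hour before staining. The ratio should collapse if the signal reflects acidic lysosomes.
- For senescence, three days may be too early. Try five to seven, then confirm with senescence-associated beta-galactosidase, p21 and loss of EdU incorporation.

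If the per-cell signal is also flat, your curves were simply measuring viability.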